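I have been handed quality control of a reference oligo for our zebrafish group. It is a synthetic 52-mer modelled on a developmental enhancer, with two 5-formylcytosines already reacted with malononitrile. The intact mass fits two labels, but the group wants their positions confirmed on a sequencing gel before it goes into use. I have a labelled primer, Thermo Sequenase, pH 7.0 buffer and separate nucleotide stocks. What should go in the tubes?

I should use four times as much dGTP as dATP. Extra dATP would be the natural choice for an adduct that reads as T, but at pH 7.0 this polymerase inserts both A and G there and pauses after A. That would clutter every lane with truncated strands and leave fewer to reach my second site.

Borrowing the preference of the related KlenTaq, the share receiving A is roughly 1.7[dATP]/(1.7[dATP] + [dGTP]). That means about 60% with an equal mix and 30% with mine. These are insertion estimates, so I cannot treat them as stall fractions.

1. Each tube gets final concentrations of 37.5 µM dATP, 150 µM dGTP, 75 µM dCTP and 75 µM dTTP, with 3 pmol primer, 4 pmol template and 2 U enzyme in 10 µL.
2. Four tubes get one terminator apiece: 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP or 3 µM ddTTP.
3. Some ddGTP termination could make the adduct pass for C, so a fifth gets 112.5 µM 3,7-dideaza-ddATP, which I may need custom made. I must hold pH 7.0, where this base is protonated and prefers the adduct to T. If template T positions give bands, I will use less.
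4. A sixth gets no terminator.
5. Insertion at the adduct is slow, so I will incubate for two hours at 60 °C before running the denaturing gel.
6. I will call a site only where lane five has a strong band beyond the background in lane six.

If heavy pausing persists, I will lower dATP:dGTP again, scaling each ordinary terminator with its dNTP, comparing stalled with full-length product and watching for stops from dATP shortage. Mass spectrometry could identify the base on the stalled strand.

Some pausing may survive. The recipe is qualitative and has little support beyond short synthetic templates, so I cannot promise it for fish genomic DNA or PCR. It would defeat a C-to-T conversion assay, which needs A insertion.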